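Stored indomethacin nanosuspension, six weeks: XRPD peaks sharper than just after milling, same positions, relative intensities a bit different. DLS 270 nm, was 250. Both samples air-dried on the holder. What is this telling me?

Most likely the crystals have healed and perhaps grown slightly, while staying in the same polymorph. Milling broadens peaks through small crystallite size, lattice strain and disorder, and some of that damage anneals out in water.

- Unchanged positions with no new peaks argue against a form change. If you started with gamma, check near 7 and 8.5° 2θ (Cu Kα) for alpha, although a few percent could go unseen.
- The intensity differences are probably preferred orientation from drying on the holder. They could reflect more plate-like crystals, but two mounts of one sample can differ as much.
- The rise from 250 to 270 nm is small and fits mild ripening, provided it exceeds your repeatability. DLS measures whole particles, so peaks can sharpen with little change in it.

The main thing to exclude is a few large crystals, which sharpen peaks and skew intensities while escaping DLS. Look at an undiluted drop, including any sediment, under polarised light. Drying can also cause crystallisation, so for a firmer comparison run a wet centrifuged pellet under film or in a spinning capillary.

If microscopy is clean, I would treat this as acceptable ageing and recheck at three months. If you find large crystals or the size keeps climbing, check dissolution and pH, since indomethacin's solubility rises steeply above about pH 5, and try adding PVP to slow growth.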